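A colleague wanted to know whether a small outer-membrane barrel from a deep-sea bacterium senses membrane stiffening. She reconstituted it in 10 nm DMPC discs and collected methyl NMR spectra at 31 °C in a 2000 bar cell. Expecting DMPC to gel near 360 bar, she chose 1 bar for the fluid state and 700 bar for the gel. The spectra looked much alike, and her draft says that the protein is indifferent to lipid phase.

The conclusion does not follow, because both spectra probably came from mostly fluid discs. Her 360 bar estimate applies to discs with nothing embedded. A small barrel disrupts chain packing enough to add roughly 600–650 bar, much like lowering the melting point by 10 °C. The starting estimate should be 60 × (31 − 25) bar plus that offset, or about 1000 bar.

Her temperature suits the cell, but she should cover its full range. The offset is known for only one protein and could differ in size or even sign for hers. She should follow acyl-chain proton intensity in loaded and empty discs at 100 bar intervals, allowing 15 minutes each time. Gelation should produce an inflection that shifts upward on warming and is absent with a low-melting unsaturated analog.

She can then compare methyl spectra on either side of the loaded-disc transition, looking for broadened lipid-facing signals and second peaks from interior methyls. Her revision should describe only the outer lipids as gelled, since simulations indicate that the two nearest shells stay largely disordered.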